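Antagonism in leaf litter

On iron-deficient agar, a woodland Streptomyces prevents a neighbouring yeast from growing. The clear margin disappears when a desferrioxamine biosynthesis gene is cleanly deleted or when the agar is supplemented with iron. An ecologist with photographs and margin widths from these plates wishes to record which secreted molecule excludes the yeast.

The plates show only that inhibition requires the gene and low iron. Both treatments silence one pathway, and a separate antimicrobial could disappear with it. To identify the molecule, test pure desferrioxamine against the same yeast on the same agar, spanning the concentrations the colony produces, with iron-saturated and solvent controls. Also seek media or mutants that yield ample siderophore without activity, which would suggest it is insufficient. Credit desferrioxamine only if realistic doses recreate the margin and activity purifies with it. How often the genetics misleads is unknown, so check each strain.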